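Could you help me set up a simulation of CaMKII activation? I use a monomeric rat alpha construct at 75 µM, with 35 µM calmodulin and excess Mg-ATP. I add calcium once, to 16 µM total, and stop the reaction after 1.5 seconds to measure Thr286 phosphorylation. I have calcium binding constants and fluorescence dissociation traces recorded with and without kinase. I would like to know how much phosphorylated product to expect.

Your most important choice is to calculate calmodulin loading kinetically. Feeding the kinase an equilibrium Adair-Klotz value for fully loaded calmodulin (CaM4) can overpredict product a hundredfold or more under conditions like yours. The likely reason is that scarce calcium scatters among many molecules, whose fast N-lobes and slow C-lobes are seldom full simultaneously. Allowing only CaM4 to bind loses a factor of three or four, far too little to compensate.

1. Treat your 16 µM as a fixed budget, so free calcium falls whenever an ion binds.
2. Give each lobe zero, one or two ions. Write mass-action equations for these nine states and their nine kinase complexes. This lets calmodulin bind first and finish loading afterward, which should be the main route.
3. For every cycle, require Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fit your dissociation traces to divide that ratio between on and off rates.
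4. Let calmodulin-bound subunits pair, then phosphorylate at about 1 per second with CaM4 or 0.05 to 0.1 per second with one loaded lobe.
5. Sample the uncertain parameters and rank their partial rank correlations with product at 1.5 seconds. Watch pairing affinity and kinase affinity for calcium-free calmodulin.
6. Plot free calcium and all loading states. Combined CaM4 species cannot exceed 4 µM. Expect most kinase to remain unbound, and most complexes to have only the C-lobe filled.

If you need something smaller, load each lobe's two ions together while keeping the kinetics. That four-state model tends to run high by tens of percent.

These error sizes apply to well-mixed monomer models and lack experimental validation, so compare your prediction with a measured time course. They also combine slow loading with calcium depletion, so recalculate them if you move to clamped calcium, pulses or holoenzyme.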